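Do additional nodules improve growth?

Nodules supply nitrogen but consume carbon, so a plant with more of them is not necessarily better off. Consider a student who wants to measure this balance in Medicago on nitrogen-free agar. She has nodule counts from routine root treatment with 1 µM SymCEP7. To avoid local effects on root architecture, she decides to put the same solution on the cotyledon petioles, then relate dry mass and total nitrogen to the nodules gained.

Her calculation requires a treatment that actually adds nodules, and this one should remove some. At the petiole, 1 µM SymCEP7 both lowers and postpones nodulation. A concentration of 100 nM is apparently neutral, while 10 pM to 10 nM is stimulatory. The shift probably reflects easier access to receptors in the shoot vasculature, although the inhibition itself is unexplained. Any poor growth at 1 µM would therefore say nothing about the cost of extra nodules.

She should first compare water with each tenfold step from 1 pM to 1 µM, treating doses as categories and allowing about 24 plants apiece. Four-day-old seedlings receive 10 µl, replenished daily for five days. Whereas roots require two days of pretreatment, petiole dosing can begin at inoculation. Starting a day afterwards appears ineffective, though support for this is limited and staggered starts would test it.

Once early and 14-day counts reproducibly identify a stimulatory dose, probably 10 nM, she can compare mass and nitrogen with water controls, verifying the nodule gain in those same plants.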